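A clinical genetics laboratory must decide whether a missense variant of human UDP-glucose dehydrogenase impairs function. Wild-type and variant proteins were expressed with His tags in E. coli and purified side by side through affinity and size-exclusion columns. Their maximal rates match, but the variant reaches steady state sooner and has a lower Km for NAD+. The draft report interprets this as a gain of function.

Strip both proteins on affinity resin with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak clears, and then elute and dialyze them.

Each preparation can be a mixture of empty subunits and subunits holding UDP-4-keto-xylose from the bacteria. Size exclusion and dialysis leave this inhibitor in place. It creates a lag and raises apparent Km with little effect on maximal rate. A variant that merely retains less will therefore look like a better enzyme, even after identical handling.

Occupancy can be derived from absorbance, because protein and nucleotide signals add. Scan imidazole-free protein at about 7 mg/mL, boil it for one minute, cool it, centrifuge it and scan the supernatant. Only the nucleotide remains dissolved, so for a 1 cm path:

Nucleotide (M) = supernatant A262/9,820.

Subtracting its contribution leaves the protein:

Subunits (M) = (original A280 − supernatant A280)/50,600.

Extend the wash until the ratio approaches zero for both proteins, and confirm that wild type has lost its lag. Then repeat the kinetics, and test UDP-xylose sensitivity separately before classifying the variant.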